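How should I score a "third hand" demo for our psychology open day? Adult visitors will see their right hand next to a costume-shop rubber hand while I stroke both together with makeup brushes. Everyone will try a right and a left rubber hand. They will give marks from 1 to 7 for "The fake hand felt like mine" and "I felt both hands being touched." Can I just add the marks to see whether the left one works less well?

With a left rubber hand beside the brushed right hand, ownership ratings drop, but ratings of touch on both hands stay high. Adding the marks therefore blends the answer that changes with one that barely does, and you could miss the difference. Record them separately, and don't take high touch marks with the left hand to mean that visitors owned it or that your control failed. Make "felt like mine" your main outcome, and compare each visitor's right-hand and left-hand marks on that item with a paired test.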